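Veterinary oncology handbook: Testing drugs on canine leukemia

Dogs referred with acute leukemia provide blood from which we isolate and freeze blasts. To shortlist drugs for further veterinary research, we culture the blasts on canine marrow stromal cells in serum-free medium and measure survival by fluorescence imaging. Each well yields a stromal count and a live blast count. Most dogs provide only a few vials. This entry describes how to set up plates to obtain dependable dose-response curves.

The usual approach is to add blasts in fresh medium, but in human cocultures this can dislodge the stroma and create clumps that defeat counting software. Canine cultures may share the risk.

1. Bring spare stromal dishes to about 70% confluence, rinse with PBS, and give them screening medium three days before thawing. This produces conditioned medium, which appears to make detachment less frequent.
2. Plate washed stroma in fresh screening medium the day before thawing, to avoid a medium exchange.
3. Spin the conditioned medium on thawing day to remove stray stromal cells, and immediately resuspend the blasts in it, undiluted.
4. Gently top up each well with half its existing volume, so that conditioned medium makes up one third.
5. Dose after 24 hours and image 72 hours later. Inspect cocultures both times, because stroma-only wells miss the problem. Repeat badly detached screens.
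6. Before adopting this, compare both media using several dogs' samples, because the evidence is slight and comes from human cells. Look for less detachment and, where both layers hold, equivalent drug responses.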